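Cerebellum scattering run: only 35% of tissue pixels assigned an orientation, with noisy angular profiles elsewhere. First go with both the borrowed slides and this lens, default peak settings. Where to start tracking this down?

Start by overlaying the assigned pixels on the anatomy. If they follow the white matter, 35% may be reasonable, since much of the cerebellum is weakly scattering cortex. If you need cortex and these are dewaxed paraffin sections, try a neighbor still in wax, which probably adds refractive contrast that staining only partly restores.

If white matter fails too, scan a slide that has worked before with this lens. A good map points to the borrowed slides, so ask about thickness, stain and mountant. Thin, unstained, resin-mounted sections can scatter very little, though white matter usually still maps. A bad map points to the setup: refocus, shield stray light, take fresh diffuser images, and check that the stack doesn't wobble.

For weak profiles, expose to just below saturation, average four to eight frames, and try 2 × 2 binning. Adjust peak prominence last, because lowering it on noisy data produces false orientations.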